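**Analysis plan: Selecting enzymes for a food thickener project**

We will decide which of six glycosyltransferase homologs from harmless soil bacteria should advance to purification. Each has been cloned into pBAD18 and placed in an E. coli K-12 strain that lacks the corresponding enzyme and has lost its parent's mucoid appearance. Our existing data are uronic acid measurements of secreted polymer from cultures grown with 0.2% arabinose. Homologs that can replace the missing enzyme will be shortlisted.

No homolog will be excluded on the existing data. An active enzyme can suppress polymer when overproduced, so selection at full induction could eliminate good candidates.

**Measurements.** Uninduced cultures will form a primary comparison, because promoter leakage may suffice. Every construct and the empty vector will also be tested in the parent. Inducer-free starters will seed glucose-free medium with 0, 0.0002%, 0.002%, 0.02% or 0.2% arabinose. Growth curves will guide phase-matched sampling, and yields will be normalized to density.

**Score.** Within each dose, rescue will be 100 × (C − M)/(W − M), with C representing mutant plus homolog, M mutant plus vector, and W parent plus vector.

**Decisions.** Reproducible rescue at any dose, including zero, will qualify a homolog. We will record the lowest dose giving near-parental yield and normal growth. Failures will be marked uninformative where the construct depresses parental yield or growth relative to vector. Homologs that never rescue will be retested in single copy under the deleted gene's promoter.

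**Limitation.** Support for overexpression interference is sparse, so we will assess it separately for each homolog.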